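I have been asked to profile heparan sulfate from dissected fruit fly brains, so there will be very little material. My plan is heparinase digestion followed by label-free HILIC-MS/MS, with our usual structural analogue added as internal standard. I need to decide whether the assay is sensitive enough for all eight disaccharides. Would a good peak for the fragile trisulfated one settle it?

It wouldn't. With pure standards in this type of assay, ΔUA,2S-GlcNAc,6S can become unmeasurable on dilution while the trisulfated species is still measurable. That makes it a risk for my brain digests. The evidence is thin, with background from the internal standard the likely explanation.

I can check cheaply by opening the run with a solvent blank and a blank holding only the working spike, then comparing every channel. Signal confined to the second would implicate the spike. If background persists, I'll set reporting limits from replicate spiked blanks and call blank-level peaks not detected.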